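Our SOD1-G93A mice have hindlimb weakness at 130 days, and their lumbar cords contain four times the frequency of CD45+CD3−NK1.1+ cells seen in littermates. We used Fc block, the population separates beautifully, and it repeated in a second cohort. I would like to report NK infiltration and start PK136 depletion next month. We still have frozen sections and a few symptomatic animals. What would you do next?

Identify those cells before depleting anything. At this stage, microglia and CD45-high F4/80+ cells can themselves be NK1.1-positive. Microglial Klrb1c, which encodes NK1.1, rises too, so the staining may be specific and reproducible without marking lymphocytes. Myeloid cells could explain your whole increase.

Stain the remaining cords and controls for viability, CD45, CD3, NK1.1, CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a. First set aside CD45-intermediate CX3CR1+ microglia and CD45-high cells positive for CX3CR1 or F4/80, scoring NK1.1 against each group's background. Among the rest, count CD3−NK1.1+NKp46+CD49b+ cells regardless of CD11b, and use CD49a to separate type 1 innate lymphoid cells.

Some labs do find NK infiltration, so let your own tissue decide. Overlay the old gate on CD45 versus CX3CR1, test sorted microglia for Klrb1c, and stain your sections for NKp46 alongside spleen.

For now, write: “CD45+CD3−NK1.1+ cells were fourfold more frequent, but may include microglia, macrophages and other innate lymphoid cells as well as NK cells.” PK136 targets NK1.1 and may affect those populations too, so a treatment benefit alone would not implicate NK cells.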